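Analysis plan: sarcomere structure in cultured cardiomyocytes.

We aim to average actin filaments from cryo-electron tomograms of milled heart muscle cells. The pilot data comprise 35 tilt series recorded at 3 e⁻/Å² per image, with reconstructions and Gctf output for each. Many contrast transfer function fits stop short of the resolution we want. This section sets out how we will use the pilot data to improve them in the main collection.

The customary remedy is a longer exposure, but from roughly 1 to 9 e⁻/Å² this raises confidence scores without appreciably extending fits in untilted lamella images. Fitted resolution follows local thickness instead.

We will therefore plot each series' fitted resolution, at zero tilt relative to the lamella, against the thickness measured in its tomogram. The thickness that delivers our required resolution will become the milling target, and exposure will stay fixed. Because this relationship is only correlational, we will verify that the first thinner lamellae give fits that extend further.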